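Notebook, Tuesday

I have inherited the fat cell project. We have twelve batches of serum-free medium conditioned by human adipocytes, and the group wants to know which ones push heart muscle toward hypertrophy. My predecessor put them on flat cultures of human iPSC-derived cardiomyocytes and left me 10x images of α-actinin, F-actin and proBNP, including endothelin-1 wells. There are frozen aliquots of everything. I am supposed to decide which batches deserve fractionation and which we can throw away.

These cardiomyocytes can raise their natriuretic peptide transcripts severalfold while looking no different at 10x, even with a proBNP stain. Endothelin-1 itself may leave their footprint unchanged and cut detected fiber area by about a fifth, while the fibers brighten by about a third. Their flat, immature structure may be the reason. If my media act moderately, sorting by these pictures could put the interesting ones in the bin.

So I need qPCR on all twelve. Checking only the batches that look promising would never recover a missed one.

First, I will find nontoxic dilutions and check that a well yields enough RNA. I will book four or five independent differentiations, aged 30 days or more.

Next comes a 24-hour serum-free exposure. Unconditioned medium is my vehicle, and I will spike it with 100 nM endothelin-1 for a strong control and, separately, 10 nM bryostatin-1 for a moderate one.

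I will measure both NPPA and NPPB, since a weak stimulus might move just one. Subtracting the average Cq of ACTB and 18S from each target gives ΔCq, and 2^−(ΔCq treated − ΔCq vehicle) gives fold change. After averaging technical replicates, I will count each differentiation once.

Vehicle scatter will set my threshold, with 1.5-fold only an untested first guess. I can discard a batch when both controls have worked and neither gene's upper confidence limit reaches that threshold. Anything unclear gets another run.

For supporting images, I want perinuclear proBNP at 24 hours, with brefeldin A for the final three, and cytoskeletal area and intensity at 48 hours. The evidence for this blind spot is narrow, and our line may differ. Still, images get to reject batches only if they reliably pick out bryostatin-1.

Finally, I will describe hits as inducing hypertrophy-associated signaling. Claiming enlargement would take something more, such as confocal volumes.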